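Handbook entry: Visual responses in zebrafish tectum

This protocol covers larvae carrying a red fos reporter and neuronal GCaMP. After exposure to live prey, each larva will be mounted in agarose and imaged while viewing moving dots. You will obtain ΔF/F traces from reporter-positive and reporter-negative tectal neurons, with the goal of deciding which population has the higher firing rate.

Fluorescence per spike can differ between cell groups. Fos-marked neurons in mouse CA1 slices give smaller Cal-590 peaks than unmarked neurons for equal spikes. This is not established for fish or GCaMP, so check before using a scale that could undercount positive cells.

1. Patch and image neighbours from both populations in several larvae. Match preparation, temperature, indicator, optics and timing, because calibration may not transfer.
2. Deliver 4-ms pulses at 50 Hz for 1, 3, 5, 7 and 9 spikes, to cover different burst sizes.
3. Compare peak and integrated ΔF/F per recorded spike, plus spike recovery at working noise. Only a tight match supports shared settings. Similar decay does not.
4. Otherwise, try dividing the positive-to-negative ratio of integrated ΔF/F per second by g, the same ratio per spike. This unvalidated adjustment requires approximate linearity and stable g.
5. Carry uncertainty across larvae, giving a range if g changes with burst size, to avoid false precision.
6. If calibration is impractical, count spikes electrically. Failing that, describe only fluorescence, even when the populations look identical.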